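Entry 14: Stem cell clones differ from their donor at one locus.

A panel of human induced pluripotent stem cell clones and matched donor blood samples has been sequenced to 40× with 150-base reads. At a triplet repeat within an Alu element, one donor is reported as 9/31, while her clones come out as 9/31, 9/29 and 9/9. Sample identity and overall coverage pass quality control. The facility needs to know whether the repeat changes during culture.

Likely cause: The differences may come from sizing. At an Alu-embedded triplet repeat, standard short-read callers can disagree with long-read amplicons in over half of those carrying longer normal alleles. How widely this holds across loci is unknown.

Each allele gets roughly (C/2) × (R − L − 2F)/R spanning reads, where C is depth, R is read length, L is repeat length including adjacent homopolymers, and F is the required flank. With 31 triplets, a 15-base homopolymer and 15-base flanks, expect fewer than two, even before mapping losses.

Remedy: Remeasure every clone and donor with deep long-read amplicons. Include those that agree, since an overlooked allele can leave a convincing homozygous call.

1. Assign SNP haplotypes from the existing genomes.
2. Collect genomic DNA from all samples in the comparison.
3. Perform long-range PCR with primers in unique sequence outside the Alu, and note product sizes on a gel.
4. Purify and sequence the products. About 3,000 nanopore reads through the repeat per sample is a workable target, though the minimum is unknown. Basecall everything with one model, because switching can shift counts and imitate instability.
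5. Call both alleles with TRGT, keeping repeat boundaries identical.
6. Examine individual reads, particularly where a call conflicts with the gel or haplotype. Two short alleles on a background that normally includes a long one suggest dropout. PCR can also stutter and favor the shorter product.
7. Size a subset by capillary fragment analysis, including long alleles and apparently changed clones. Nanopore counts can be systematically off at any depth, so do this before describing them as exact or judging another method against them.

If neither DNA nor long reads can be obtained, report approximate lengths and leave small changes unresolved.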